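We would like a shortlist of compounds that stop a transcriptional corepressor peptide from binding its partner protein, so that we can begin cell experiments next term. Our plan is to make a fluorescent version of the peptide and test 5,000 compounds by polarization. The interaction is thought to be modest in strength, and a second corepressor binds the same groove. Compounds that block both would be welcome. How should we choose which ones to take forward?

Your shortlist depends on the tracer, so settle that first. A weakly binding one stays mostly free, leaving little signal for compounds to remove unless you add much more protein. Practical experience also warns that a dye can make a peptide insoluble.

If your conjugate dissolves and binds tightly, use it. If not, label the second corepressor's peptide, provided it remains soluble and preferably binds more strongly. That substitute can miss blockers selective for your peptide, but shared blockers suit your aim.

Measure its Kd and choose the protein concentration giving half-maximal binding. Then show that your original peptide, unlabeled, produces a sigmoidal decrease in polarization while a nonbinding peptide does not. This substitution has been demonstrated with yeast kinetochore peptides in a spectrometer, so validate it in your own plates before screening.

Put your unlabeled peptide on every plate as the positive control, and retest hits in dilution series. Displacement does not prove that the two peptides make identical contacts. Advance only compounds that also block your own peptide in a pull-down or another direct assay.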